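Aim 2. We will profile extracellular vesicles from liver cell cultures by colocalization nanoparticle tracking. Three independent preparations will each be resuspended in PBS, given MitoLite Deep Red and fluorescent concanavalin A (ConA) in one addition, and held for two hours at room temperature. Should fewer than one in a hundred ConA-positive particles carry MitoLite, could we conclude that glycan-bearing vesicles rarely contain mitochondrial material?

Reviewer's comment. The proposed ratio treats two stains performed in one tube as independent measurements. Yet reagents that recognize different structures still share a very small particle, where one may impede the other's binding or emission. A double-positive count collapses if either label fails.

In this ratio the numerator is especially exposed, because co-incubation with ConA can leave MitoLite almost undetectable. Why it does so is unproven. The ConA count in the denominator may be distorted too. A figure below one percent could therefore badly understate the overlap, and all three preparations could agree because they share the same bias. Interference may vary with vesicle source, so the size of the effect in liver cell vesicles needs measuring.

Please revise the method so that MitoLite goes in first. Allow it about an hour in darkness as a starting guess, then add ConA without a wash and finish at about two hours. Before the series, divide one preparation into unstained, single-stained, simultaneous and sequential aliquots, matching volumes, concentrations and exposure times. For each channel, calculate the positive fraction as fluorescent concentration over scatter concentration, and report retention as the dual-stain fraction over the single-stain fraction. Sequential staining may keep roughly two-thirds or more of the MitoLite positives, but this needs confirming in your vesicles. If the loss exceeds replicate variation, try a longer first incubation or less ConA before interpreting the ratio.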